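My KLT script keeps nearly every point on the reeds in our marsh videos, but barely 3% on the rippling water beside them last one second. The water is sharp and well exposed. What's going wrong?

Probably your settings. Ripples deform and look alike, so a strict forward-backward check rejects most tracks, and small windows can jump to the wrong ripple.

1. Loosen the forward-backward limit to about 8 pixels, on the water only.
2. Try a 129 × 129 window there to pool many ripples, with one pyramid level to keep the search nearby. This is slower and blurs fine motion. Use every frame, adding levels only if real motion outruns the tracker.
3. These are starting values, so overlay the tracks and check for jumps.

If tracks still die, redetect every few frames and pool short tracks. If features visibly vanish within ten frames, track foam or scatter floating plant debris, and cut glare with a polariser.

Ripples travel at their own speed, so even good ripple tracks won't give you the current. For that, use tracers or time a float on a calm day.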